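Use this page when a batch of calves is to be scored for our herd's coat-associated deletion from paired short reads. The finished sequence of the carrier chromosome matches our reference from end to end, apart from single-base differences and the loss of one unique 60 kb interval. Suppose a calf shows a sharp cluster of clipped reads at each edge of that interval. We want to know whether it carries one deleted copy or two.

Paired clusters can mislead when an animal has a segment that the reference lacks, as at cattle KIT, where reads from such a segment can gather at a distant, intact site. This carrier chromosome contains no extra segment, and its finished sequence already defines the junction. Score the deletion in the ordinary way.

1. Align the reads and mark duplicates, so that each original fragment counts once.
2. Count split reads and widely spaced pairs that join the two flanks, because these come from the deleted chromosome.
3. Count reads running continuously from either flank into the interval, because these come from an undeleted chromosome.
4. Divide mean depth inside the interval by depth in the surrounding unique sequence. Ratios near 1, 0.5 and 0 correspond to zero, one and two deleted copies.
5. Enter the genotype in the herd record. Record a heterozygote for both kinds of read at about half depth, and a deletion homozygote for junction reads with essentially no coverage inside the interval.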